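A gut bacterium can grow happily at pH 6 with 100 mM phosphate. It can also grow with succinate. Give it both, though, and growth drops steeply, possibly because of the combined ionic strength. The phosphate was only there to hold the pH.

Now take PAI-1, a protein that blocks proteases. Concentrated ammonium sulfate keeps it active in storage, but also suppresses its inactivation by copper, perhaps by stabilising it. Challenge it in that buffer and it looks resistant. In both cases, a supporting ingredient helps to decide the result.

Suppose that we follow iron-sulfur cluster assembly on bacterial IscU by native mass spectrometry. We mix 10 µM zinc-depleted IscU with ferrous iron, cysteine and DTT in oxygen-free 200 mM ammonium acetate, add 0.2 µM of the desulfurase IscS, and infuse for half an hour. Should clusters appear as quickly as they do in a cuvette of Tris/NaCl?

Look for whatever is plentiful and taken for granted. When something outnumbers the reactants thousands of times over, even feeble interactions can count. Our counterpart to the phosphate and the sulfate is acetate, at a million times the enzyme concentration. The analogy can't give us the direction, but for this system it is known: acetate inhibits assembly, possibly by competing for iron or for the enzyme's cysteine site. Expect slow cluster formation, even with beautiful spectra, and you can see how good proteins might get the blame.

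The microbiologist can weaken the buffer, but our established remedy is to replace it. Exchange both proteins into deoxygenated 200 mM ammonium formate, pH 8.0. Formate is still somewhat inhibitory, so before spraying, follow assembly anaerobically at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. The ratio of initial slopes estimates what the spray buffer costs you. Then check the mass spectrometry time course against the optical one.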